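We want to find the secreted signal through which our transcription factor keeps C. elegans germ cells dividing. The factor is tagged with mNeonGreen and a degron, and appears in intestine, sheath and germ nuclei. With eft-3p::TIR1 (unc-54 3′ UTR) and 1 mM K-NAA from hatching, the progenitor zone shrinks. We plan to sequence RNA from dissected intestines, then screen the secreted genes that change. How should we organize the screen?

Establish that the factor acts outside germ cells before paying for sequencing. Your driver can also strongly degrade germline protein under this treatment, so there may be no secreted signal to find. Labs have had mixed experiences, and the evidence comes from one target, so check yours.

1. Cross in an independent germline marker. At your usual dose and scoring stage, average mNeonGreen over about three distal regions in the gonad's middle plane, with and without auxin.

2. Calculate the fraction remaining as (test − background)/(reference − background). Use untagged worms carrying driver and marker for background, and tagged worms without TIR1 for reference.

3. Repeat the imaging and score progenitor zones with sun-1p::TIR1 for germ line, ges-1p::TIR1 for intestine and lim-7p::TIR1 for sheath.

If a somatic driver shrinks the zone while preserving germline protein, profile that tissue using that driver, after checking for depletion in other somatic cells. Then screen its candidates. If only germline depletion reproduces the defect, look for targets in germ cells instead. If both do, plan for two contributions.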